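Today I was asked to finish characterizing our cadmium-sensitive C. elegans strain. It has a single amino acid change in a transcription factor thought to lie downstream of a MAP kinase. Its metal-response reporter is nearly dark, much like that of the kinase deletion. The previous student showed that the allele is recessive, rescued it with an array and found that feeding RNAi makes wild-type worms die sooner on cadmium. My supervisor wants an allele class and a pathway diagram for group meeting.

Most people would start by writing "loss of function" and drawing an activating arrow. But a protein that cannot leave its repressing state could give me these same data. Wild-type copies might outcompete it, and RNAi worms would die anyway for lack of induction.

The plate I really need is the mutant on RNAi, next to wild type and empty-vector controls. If it turns bright, the mutant protein is doing the damage, even if survival only climbs toward the null level. If it stays dark, I must verify knockdown before concluding anything.

I also want two nulls. Finding that mutant homozygotes and mutant/null animals are worse than null homozygotes would confirm a harmful activity. If they are no worse and effective RNAi changes nothing, I will accept loss of function.

The diagram must come from the nulls. I will measure endogenous targets against wild type, with and without cadmium, and ask whether removing the factor lifts basal expression in the kinase deletion. For now, my slide will say "recessive missense allele."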